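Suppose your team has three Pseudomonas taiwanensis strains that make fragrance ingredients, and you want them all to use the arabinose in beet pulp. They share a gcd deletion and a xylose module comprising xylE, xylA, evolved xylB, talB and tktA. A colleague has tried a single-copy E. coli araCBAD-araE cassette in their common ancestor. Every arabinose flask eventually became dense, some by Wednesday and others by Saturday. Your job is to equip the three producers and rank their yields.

It is tempting to copy the cassette into all three and start measuring product. But think about Wednesday and Saturday. Why should identical cultures start days apart? Quite possibly each was waiting for a mutant to take over. If so, your ranking would partly reflect which producer got a useful mutation first.

The first suspect is araE. A transporter sounds helpful, but this background already takes up arabinose, through XylE or some native route. Adding araE can impair growth, even with one copy and its own promoter. Probably the cells make too much of it upon induction, although that has not been measured. Labs have had differing outcomes, so you will check this in your ancestor before touching the producers.

First, go back to the unevolved xylose strain and integrate just araC and araBAD, keeping the divergent promoter region between them. Leave out araE along with its promoter. This is the step most likely to rescue the project.

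Second, grow independent clones of both designs on arabinose and on glucose, allowing up to a week. Write down two numbers for each curve: the lag, and the slope of ln(OD) against time. Expect glucose to conceal the trouble.

Third, streak your colleague's late flasks, retest single colonies, and sequence the cassette in quick growers from different flasks. Stops or frameshifts recurring in one gene tell you to drop it. A missense change is more ambiguous, so delete that gene and ask whether growth still depends on it.

Fourth, compare the clean rebuild with those quick growers. You have your explanation when lag and rate both agree. Should the minimal cassette fail, try weak, graded transporter expression as separate variants.

Finally, move the verified module into the three producers and confirm that each starts promptly. Now measure product formed per gram of sugar consumed, under matched conditions, and rank them.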